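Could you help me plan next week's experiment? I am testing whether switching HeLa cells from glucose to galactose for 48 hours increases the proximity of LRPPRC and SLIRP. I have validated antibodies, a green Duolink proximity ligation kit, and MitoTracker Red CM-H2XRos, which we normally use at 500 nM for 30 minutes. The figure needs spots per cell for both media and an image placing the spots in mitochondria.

Count spots on coverslips that never see MitoTracker, and stain a parallel set for the localization image and mitochondrial content. Your usual loading can lower spot numbers, possibly unequally if galactose changes membrane potential and thus dye uptake. Process both sets together, and calculate spots divided by nuclei from the unstained set alone. If potential differs, measure content by immunofluorescence instead. If content changes, also divide mean spots per cell by mean content per cell. The loss is poorly characterized, but imaging both sets identically will reveal its size in your cells.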